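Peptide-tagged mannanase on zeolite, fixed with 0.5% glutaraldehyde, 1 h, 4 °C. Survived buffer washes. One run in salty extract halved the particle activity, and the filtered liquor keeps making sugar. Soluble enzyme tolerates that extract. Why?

The enzyme is most likely leaching. Salt weakens the tag's largely electrostatic grip, and glutaraldehyde links protein to protein without bonding it to bare zeolite. A cold hour at 0.5% probably left much of it uncrosslinked, which buffer washes wouldn't reveal. Less likely, a protease in the extract is clipping the tag, or fines are passing the filter.

First check that extract alone makes no sugar. Then incubate particles in buffer, buffer salted to match the extract, extract, and boiled extract. Spin hard, filter at 0.2 µm and assay the liquids on mannan against their own blanks. Release in salted buffer confirms desorption, while release only in unboiled extract suggests protease. If spinning and filtering remove the activity, it was fines.

For desorption, try 10% glutaraldehyde for 1.5 hours at 4 °C in 50 mM phosphate, pH 6, checking how much activity survives. Enzymes differ, so if you can, compare 0.5% to 10% and take the lowest that stops release into 1 M betaine, pH 6, which should strip an uncrosslinked control. Expect some clumping. For 2 to 4 hours at room temperature and pH 7.5 to 8, titrate afresh, as less may do. Avoid Tris until you quench. Wash with 1 M NaCl before use, so that loose enzyme comes off beforehand. For protease, heat the extract first, and for fines, settle and decant the zeolite before loading.

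If it still leaks, aminate the zeolite with about 2% APTES, activate with glutaraldehyde, wash and then add enzyme, giving a covalent anchor. Epoxy resin is another good fallback, since it couples well in high salt.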